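Weak fragments in a mass spectrum are easily misread as evidence of a poorly detectable peptide. But peptides carrying more charges than basic residues can fragment best at about half the default collision energy, probably because a spare proton eases cleavage.

Likewise, a drug embedded in an acid-resistant polymer can release well in standard simulated intestinal fluid yet disappoint in fed monkeys. Their more acidic gut probably lets it crystallize. Both defaults hide how performance depends on a setting.

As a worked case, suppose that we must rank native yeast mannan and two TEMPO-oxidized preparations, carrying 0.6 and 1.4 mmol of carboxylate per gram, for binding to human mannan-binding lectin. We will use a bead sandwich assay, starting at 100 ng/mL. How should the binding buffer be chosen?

These candidates differ chemically, so any one recipe may sit nearer the needs of some and flatter them. Here calcium corresponds to collision energy or acidity, and the oxidized preparations risk being ranked too far behind.

It is a particular fact of this system that standard 5 mM calcium can understate their binding, although carboxylate reaches only 0.14 µM. Raising calcium to 30 mM or more recovers part of the loss, by an unsettled mechanism.

Titrate all three in Tris-buffered saline with 5, 30 and 100 mM calcium, maintained at every step. Divide each oxidized concentration by the native concentration giving the same unsaturated, blank-corrected signal. Rank them where these ratios level off, and report the whole series.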